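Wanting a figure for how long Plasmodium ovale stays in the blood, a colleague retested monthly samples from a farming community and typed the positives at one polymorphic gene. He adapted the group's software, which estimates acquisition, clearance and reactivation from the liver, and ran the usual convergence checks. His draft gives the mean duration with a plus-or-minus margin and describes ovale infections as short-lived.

A relapse with a matching allele looks just like an infection that never left. In vivax simulations, models resolve this by fragmenting long infections, understating both duration and the wait until relapse. His margin hides that one-sided risk. He should present the mean as a probable lower bound and withhold "short-lived", because the truth could be far longer. The extension to ovale needs checking, so he should generate monthly data with severalfold longer infections and rerun the software with the same priors. Any duration that returns his figure remains plausible.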